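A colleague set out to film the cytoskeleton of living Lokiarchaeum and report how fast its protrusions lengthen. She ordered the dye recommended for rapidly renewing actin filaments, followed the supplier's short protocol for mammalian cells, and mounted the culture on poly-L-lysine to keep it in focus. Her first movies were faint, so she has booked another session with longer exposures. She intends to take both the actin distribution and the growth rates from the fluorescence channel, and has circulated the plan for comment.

The dye was chosen for its performance on eukaryotic actin, and these cells are Asgard archaea. That performance does not predict labelling here. In Ca. Lokiarchaeum ossiferum, FastAct_X and SiR-actin give very little signal, whereas their relative, the original FastAct, shows cell bodies and moving protrusions. Whether binding or uptake explains this is unresolved. She should change the reagent before adding more light.

She needs SPY650-FastAct, without the X. Her culture should be late exponential or stationary, with target cells above a million per millilitre and above 20% of the community. She should add the stock directly at 1:1,000, then load and seal a glass chamber anaerobically. The poly-L-lysine must go, since it slows protrusions and migration. Incubation should last at least three hours, as shorter times are unvalidated. These conditions work, though they may not be optimal.

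She can then record near 22 °C under anoxic gas, with 640 nm excitation every 10–30 seconds. An LED exposure of 50 ms is suitable. On a confocal, she should use the least power that reveals protrusions.

The other essential change concerns speed. FastAct cuts protrusion growth by about half, a loosely established figure that she should check herself. She must also film unstained cells from the same culture by phase contrast or differential interference contrast. For both samples, she should align movies on the cell body, draw kymographs along protrusions, and divide length change by elapsed time. The unstained value is the native rate, and stained speed divided by unstained speed describes the dye's effect.

Finally, she should verify that unstained cells and the bacteria in the stained sample are dark. In separate aliquots, swinholide A should stop growth of protrusions and migration at about 50 ng/ml, and partly dim the fluorescence at 100–250 ng/ml. Cytochalasin B does too little in these cells to serve as a control.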